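A measurement that depends on an incidental circumstance can put equal things in a false order. Estimates of how strongly brain activity propagates, made from slow calcium imaging, come out lower when fewer neurons are recorded. Two similar animals can thus seem different, and the advised safeguard is to compare them at a common, adequately large count.

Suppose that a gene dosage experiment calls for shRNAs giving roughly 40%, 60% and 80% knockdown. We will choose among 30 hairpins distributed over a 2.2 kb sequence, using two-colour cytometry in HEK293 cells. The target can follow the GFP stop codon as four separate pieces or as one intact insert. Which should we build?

An intact insert tests candidates under unequal circumstances, and any effect of those circumstances will be read as strength. Distance from GFP takes the place of neuron count, although the mechanism here is unsettled. A strong but distant hairpin could be labelled intermediate, so the intended dosage series might be compressed or out of order.

Build the pieces. Inserts of 1.5–3 kb can understate knockdown, and farther sites tend to appear weaker, with too much scatter for a numerical correction. Clone about 400–650 bp per reporter, keeping sites near GFP, and measure each hairpin on its own piece against that piece's empty-vector control. Then verify the three chosen levels on the native transcript.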